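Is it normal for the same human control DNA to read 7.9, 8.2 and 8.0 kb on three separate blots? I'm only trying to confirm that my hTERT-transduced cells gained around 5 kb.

Yes, that's normal, and good reproducibility for a telomere blot. Your readings span 0.3 kb, with a coefficient of variation of about 2%, so a 5 kb gain will be unmistakable.

Run the transduced cells beside the parental or empty-vector cells on one gel, along with your usual control DNA. Just make sure the gel and ladder resolve the longer smear: 0.5 to 0.6% agarose, run slowly overnight, works well up to about 20 kb.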